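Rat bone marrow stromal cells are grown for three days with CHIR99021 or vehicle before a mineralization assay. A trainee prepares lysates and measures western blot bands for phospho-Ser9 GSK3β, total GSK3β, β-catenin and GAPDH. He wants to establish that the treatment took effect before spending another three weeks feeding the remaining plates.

1. Why might the customary phospho/total ratio mislead him?

CHIR99021 can decrease GSK3β abundance, as in SH-SY5Y cells (10 µM, 24 hours). Halving the denominator would double the ratio without any extra phosphoprotein.

2. What should he calculate instead?

For each target separately, he should divide treated band/GAPDH by vehicle band/GAPDH.

3. Does weaker GSK3β mean discarding the plates?

No. They pass if loading is comparable and β-catenin rises beyond vehicle variation. A decline is allowed, though only pilot cultures can show whether to expect one here.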